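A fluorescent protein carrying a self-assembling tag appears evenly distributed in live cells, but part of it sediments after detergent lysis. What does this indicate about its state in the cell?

It most likely forms assemblies too small or too evenly dispersed to resolve by light microscopy, alongside a soluble pool. Diffuse fluorescence does not establish that a protein is monomeric. With a short β-sheet tag such as Y15, visible puncta seem to need cross-linking through the cargo's own oligomerization, so a monomeric fluorescent protein can cluster yet look diffuse.

The pellet alone isn't proof, however, because assemblies can form after lysis as detergent and salt conditions change. The protein could also sediment with nuclei or cytoskeleton. Process the untagged protein in parallel at similar expression to check that pelleting depends on the tag. A fluorescent pellet suggests folded protein rather than purely misfolded aggregates.

To settle it, measure fluorescence anisotropy in live cells. A value below the untagged control indicates homo-FRET between closely packed fluorophores. Slower diffusion by FCS or FRAP would also support assembly, whereas normal anisotropy and mobility would point to a lysis artefact.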